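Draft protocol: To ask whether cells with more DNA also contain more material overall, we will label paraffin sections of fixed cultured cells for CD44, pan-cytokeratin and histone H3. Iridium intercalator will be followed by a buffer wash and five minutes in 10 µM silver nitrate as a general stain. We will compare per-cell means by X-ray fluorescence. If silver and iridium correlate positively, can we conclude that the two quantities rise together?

Comments: The inference treats two stains on the same section as independent measurements. Distinct emission lines do not guarantee that. If reagents settle out together, every cell beneath a deposit gains both signals, and a correlation appears with no biology behind it.

Here that would push the silver-iridium coefficient upward, so the draft could report a link between DNA and cell contents that the staining had created. The conclusion would not be safe.

Under these conditions, silver nitrate after iridium intercalator can form flakes containing both metals. The mechanism is unknown, and well-stained cells do not show that flakes are absent. The iridium values are affected too, so they cannot be rescued by ignoring silver. Revise as follows.

1. Omit silver from every iridium-stained section.
2. After ten minutes in intercalator, wash for five minutes in Tris-buffered saline, dip in doubly distilled water and dry overnight.
3. Check that per-cell iridium correlates with histone H3.
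4. Outline cells from the CD44 and pan-cytokeratin channels, and compare each cell's summed iridium signal, rather than its mean, with cell area, reporting area as a measure of size rather than total material.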